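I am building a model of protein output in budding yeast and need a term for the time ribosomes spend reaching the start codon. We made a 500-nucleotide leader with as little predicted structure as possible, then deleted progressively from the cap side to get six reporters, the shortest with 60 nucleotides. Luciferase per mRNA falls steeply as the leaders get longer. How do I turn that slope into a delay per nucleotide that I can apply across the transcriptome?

Hold off on the conversion, because your slope may largely reflect sequence. Selection against pairing can enrich short cytosine-rich repressive motifs. Expected copies are roughly the length times the product of the motif's base frequencies, so they accumulate even at uniform composition. Your deletions also changed the region that recruits ribosomes. The model would book both effects as travel time.

Count those motifs in your six leaders, then rebuild as follows. The first two steps matter most, and you need both because their separate contributions are unresolved.

1. Prohibit known repressive motifs and upstream start codons throughout, including constant regions and joins. Prohibiting neighboring cytosines is an untested fallback that removes the implicated motifs.
2. Give all constructs the same first 45 or so nucleotides and the same start context. Put extra length between them.
3. Repeatedly mutate the longest leader, keeping changes that reduce pairing and diversify short subsequences. Use a partition function over the complete mRNA. Stop when the leader is almost wholly unpaired, and recheck each shorter derivative.
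4. List base composition and motif counts at every length. Include adenine-rich tracts, whose mild stimulation could conceal a cost.
5. Design one length again from scratch, aiming for identity like that between shuffled copies. Matching output argues against quirks, though not against biases in the shared rules.
6. Put a stable 20-base-pair hairpin far from the cap in one control. Expect a drop of about tenfold or more if initiation requires scanning.
7. Verify transcript starts and remeasure protein per mRNA.

As a provisional guide, expect to lose about half across your range. A much steeper fall, a plateau or a rebound calls for a motif search and same-length replacement of suspect segments.

A shallow curve would suggest that scanning is not rate limiting, so its slope would give you neither a scanning speed nor a mechanism. Use it as an empirical length term, and test it separately before applying it to structured natural leaders.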